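A glance at average secretion suggests that cells hardly need the export protein SEC23A. But cells making abundant cargo slow markedly without it. The rest cope, probably because a related protein can handle their lighter traffic.

A stationary test similarly makes dilute gel seem the best support for blood vessel cells. Used as droplets around brain organoids, it breaks during shaking. Both shortcomings stay hidden until the system has to bear a load.

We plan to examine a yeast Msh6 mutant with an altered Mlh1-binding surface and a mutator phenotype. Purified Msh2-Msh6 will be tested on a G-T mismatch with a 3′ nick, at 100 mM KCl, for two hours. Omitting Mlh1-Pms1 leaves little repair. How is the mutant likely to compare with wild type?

Only one forgiving condition is being sampled, so reduced capacity may suffice.

| Case | Weakness | Easy test | Hard test |
|---|---|---|---|
| Secretion | Less SEC23A | Little cargo | Much cargo |
| Droplets | Dilute gel | Stillness | Shaking |
| Repair | Altered contact | Lower salt | Higher salt |

The mutant may match wild type and be wrongly acquitted. Even endonuclease-dependent repair at 100 mM KCl can mask an activation defect visible at 140 mM, though only one mutant establishes this.

Cells supply their own range of cargo loads, but here you must create the range. Set up mutant and wild type at both totals, counting protein-stock salt, and measure repair and nicking at each. Provided wild type stays active, read a falling ratio as a salt-sensitive defect.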